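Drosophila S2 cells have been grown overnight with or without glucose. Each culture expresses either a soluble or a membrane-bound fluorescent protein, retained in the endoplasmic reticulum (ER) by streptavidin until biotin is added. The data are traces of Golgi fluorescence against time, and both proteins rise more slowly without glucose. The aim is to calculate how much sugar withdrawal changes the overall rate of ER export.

Each trace arises from two consecutive events: a molecule comes free, and then it travels. Its mean arrival time is therefore T = R + E, where R covers biotin uptake and unhooking, and E covers transport.

Treatment gives ΔT = ΔR + ΔE. A second hooked cargo adds one equation but also its own unknown ΔE. However many you add, slower release alone could delay them all.

We therefore need a different R. Fuse a cargo to self-aggregating mutant FKBP and disperse it with 50 µM synthetic ligand (SLF). For both systems, trigger in each culture's own medium and fit Golgi intensity G to (G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt), adding a lag if needed.

We also need a measurement without R. Tag the native fly ERGIC-53 homologue and measure the initial brightening of new puncta, a proxy that needs validating in these cells.

General slowing follows only if both k values and this slope fall relative to fed controls. In long-starved human cells, the two added readouts can recover while a hooked reporter lags, for unresolved reasons. Flies may differ, so measure at both 2 and 24 hours.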